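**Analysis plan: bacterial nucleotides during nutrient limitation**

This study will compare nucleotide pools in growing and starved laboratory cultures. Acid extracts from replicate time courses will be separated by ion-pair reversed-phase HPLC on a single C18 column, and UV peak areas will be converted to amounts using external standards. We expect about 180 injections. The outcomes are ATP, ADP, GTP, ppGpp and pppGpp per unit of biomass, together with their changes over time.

**Column care.** Solvent cleaning alone is inadequate, because ppGpp can split and be under-integrated by injection 30–50, even on columns that survive about 250. Divalent metal buildup is suspected, although it has only been inferred from reversal by EDTA.

After verifying pH tolerance, we will run this sequence every 20–25 injections: 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and immediately 30 mL of 5% acetonitrile. Organic cleaning and ion-pair re-equilibration will follow. The interval and volumes are provisional and assume a 150 × 4.6 mm column.

**Monitoring.** A ppGpp standard will be assessed for area, width and symmetry initially and every ten injections. Deterioration will trigger more frequent washing, however good ATP looks.

**Alternative separation.** Washing does not guarantee detection of basal ppGpp or of pppGpp. If extracts spiked at anticipated levels cannot be quantified, both compounds will move to isocratic strong anion exchange, with the others remaining on C18.

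**Reporting.** Cells will be rapidly filtered into cold acetic acid, and each nucleotide's amount will be divided by its own pre-extraction spike recovery.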